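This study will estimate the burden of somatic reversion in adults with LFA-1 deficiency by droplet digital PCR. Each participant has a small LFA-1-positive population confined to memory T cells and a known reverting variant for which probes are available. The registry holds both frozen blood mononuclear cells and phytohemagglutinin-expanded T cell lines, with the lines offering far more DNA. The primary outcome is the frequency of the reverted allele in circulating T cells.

The primary analysis will use DNA extracted directly from uncultured T cells. Revertant memory cells can fail to proliferate under stimulation that expands deficient cells normally, so 100-fold growth could reduce the allele frequency about 100-fold or more. Negative results from lines will therefore not count as absence of reversion. Variants will be confirmed in sorted positive and negative cells without expansion, because purification cannot be expected to restore growth. Since evidence for this growth failure is limited, spare cells will undergo division-dye testing, with positives and negatives gated separately.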